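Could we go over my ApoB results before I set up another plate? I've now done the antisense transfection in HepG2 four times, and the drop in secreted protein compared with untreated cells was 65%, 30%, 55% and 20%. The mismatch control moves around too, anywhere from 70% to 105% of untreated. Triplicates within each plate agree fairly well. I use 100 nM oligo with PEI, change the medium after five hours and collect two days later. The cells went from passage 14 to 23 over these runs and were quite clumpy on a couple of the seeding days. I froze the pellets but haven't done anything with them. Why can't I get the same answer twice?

Most likely your cells differ between seeding days, since triplicates agree within plates. I'd suspect these, in order:

- Clumping distorts counts, changing PEI delivery and toxicity. Strain through 40 µm mesh and transfect at a consistent 60-70% confluence.
- Complexes vary between preparations. Use single-use PEI aliquots, a fixed ratio and a timed 15-minute incubation.
- The cells may have drifted. Thaw an early vial and stay within five passages.

First, run a BCA on those pellets, normalize ApoB to cell protein and compare antisense directly with mismatch. If the runs converge, cell loss or nonspecific effects explain the scatter. Otherwise, check ApoB mRNA, saving half of each pellet for this. Variable knockdown points to delivery, so try reverse transfection with a lipid reagent. Steady knockdown points to secretion, so use one serum lot and collect over the final 24 hours.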